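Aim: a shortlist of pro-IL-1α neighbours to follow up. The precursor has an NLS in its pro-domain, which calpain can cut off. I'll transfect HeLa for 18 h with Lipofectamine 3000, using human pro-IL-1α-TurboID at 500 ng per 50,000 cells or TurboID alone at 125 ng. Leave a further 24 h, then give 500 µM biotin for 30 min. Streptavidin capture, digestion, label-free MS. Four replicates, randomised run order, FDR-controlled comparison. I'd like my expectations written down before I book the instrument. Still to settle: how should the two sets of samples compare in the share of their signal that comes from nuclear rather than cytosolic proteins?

Let's follow the ligase first, because the biotin goes wherever it goes. Both constructs are made in the cytosol. The fusion's NLS then concentrates it in the nucleus, while free TurboID, at about 35 kDa, diffuses through nuclear pores and occupies both compartments.

Could we lose the tag on the way? Calpain cleavage would separate a C-terminal TurboID from the NLS, leaving something distributed much like our control. To erase the contrast, though, most of the fusion would have to be cut. That generally takes a substantial calcium influx, and we have unstimulated cells with a day to recover from transfection. We should expect mostly intact precursor.

Next, the ligase activates biotin and labels nearby lysines. Some labelled proteins will shuttle, and medium biotin allows some earlier labelling, but both largely reflect where the enzyme lives. The different DNA doses mainly affect total signal, and are unlikely to reverse a compartment's share.

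Then we lyse, capture and digest. Could nuclear proteins stay in the pellet? Gentle extraction would lose chromatin-bound neighbours, but ordinary harsh lysis with sonication or nuclease recovers them. Endogenously biotinylated carboxylases join both samples, and biotinylated peptides mostly stay on the beads, leaving each protein's other peptides to be quantified.

So we write down a higher nuclear share for pro-IL-1α-TurboID, and a more cytosolic mixture, still with substantial nuclear signal, for TurboID alone. Some enrichment will simply reflect nuclear residence, so our shortlist identifies neighbours whose binding remains to be tested.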